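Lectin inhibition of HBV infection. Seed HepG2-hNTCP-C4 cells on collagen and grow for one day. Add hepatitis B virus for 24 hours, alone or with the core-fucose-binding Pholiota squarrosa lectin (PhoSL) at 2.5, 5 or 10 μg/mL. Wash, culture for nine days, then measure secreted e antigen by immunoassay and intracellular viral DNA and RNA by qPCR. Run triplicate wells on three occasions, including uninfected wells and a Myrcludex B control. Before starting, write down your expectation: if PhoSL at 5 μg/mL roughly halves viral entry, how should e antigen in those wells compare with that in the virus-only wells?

Core fucose is abundant on the cells' own glycoproteins, so PhoSL will bind the monolayer, which raises the question of whether cell loss could lower e antigen. To rival a twofold entry effect, it would have to remove or lastingly disable a large share of the cells. That is unlikely here. PhoSL is a small sugar-binding peptide with no ricin-like catalytic chain, 5 μg/mL is only roughly 1 μM, and the single day of exposure is followed by nine days without it.

The prediction therefore follows from entry. The e antigen is expressed from cccDNA formed by incoming virus, and HBV spreads very little in these cultures, so later rounds of infection will not erase the initial difference. Half the entry gives roughly half the templates.

Expect e antigen at 5 μg/mL to be about 50% of the virus-only value after subtracting the uninfected background. Viral RNA and DNA should fall broadly in parallel, and e antigen in the Myrcludex B wells should be near background.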